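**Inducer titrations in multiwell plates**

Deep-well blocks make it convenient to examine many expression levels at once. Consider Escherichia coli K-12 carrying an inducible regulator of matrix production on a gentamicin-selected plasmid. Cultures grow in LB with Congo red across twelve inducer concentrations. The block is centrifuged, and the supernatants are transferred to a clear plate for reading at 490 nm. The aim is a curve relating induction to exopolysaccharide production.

Prepare the master mix without gentamicin. The antibiotic can precipitate Congo red, probably by pairing with the negatively charged dye, and a plate reader cannot tell dye lost this way from dye bound to matrix. The curve may acquire a false baseline and a compressed range. Antibiotic-matched reference wells are an unreliable remedy, because the soluble dye is still depleted and cells may influence how much comes down.

Grow the starter under selection, exchange its medium for plain LB, and seed all wells equally. At each inducer level, include a culture with 40 µg/mL dye (S), a culture without dye (B), and sterile dye medium (C), all free of gentamicin. Incubate statically, disperse pellicles, spin until clear, and read equal volumes against LB. The percentage bound is 100 × [1 − (S − B)/C], normalized to biomass if induction affects growth.

Confirm plasmid retention by selective and nonselective plating, especially at high induction. Because the interference is known only qualitatively, also test each additive in sterile dye wells, looking for red sediment or lost absorbance after incubation and spinning.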